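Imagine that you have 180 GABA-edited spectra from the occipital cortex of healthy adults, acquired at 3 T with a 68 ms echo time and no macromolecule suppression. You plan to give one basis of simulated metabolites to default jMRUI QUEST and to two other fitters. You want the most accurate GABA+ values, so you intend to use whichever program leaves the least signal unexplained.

Look at what that basis leaves out. Macromolecules are co-edited at 3.0 ppm, and you have given them no component. Under these conditions, default QUEST lets GABA broaden over the feature next door at 3.2 ppm. Several other fitters leave that feature standing in the residual. So QUEST can win your contest while its estimates track grey matter fraction, our stand-in for accuracy, less well. The missing component probably contributes, although we don't know exactly how the tracking suffers.

What should you do? Put a Gaussian into the basis at 3.0 ppm, make it 14 Hz wide at half maximum, scale it to two protons, and report GABA plus that Gaussian. This brings QUEST's tracking into line with the others. Don't expect it to improve theirs.

Then look at the fit, because the broadening can remain. Lay the components, baseline and residual over your mean spectrum between 2.8 and 3.4 ppm. Choose a model that keeps its peak off 3.2 ppm and its baseline out of the peak, even if it leaves a visible bump behind.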